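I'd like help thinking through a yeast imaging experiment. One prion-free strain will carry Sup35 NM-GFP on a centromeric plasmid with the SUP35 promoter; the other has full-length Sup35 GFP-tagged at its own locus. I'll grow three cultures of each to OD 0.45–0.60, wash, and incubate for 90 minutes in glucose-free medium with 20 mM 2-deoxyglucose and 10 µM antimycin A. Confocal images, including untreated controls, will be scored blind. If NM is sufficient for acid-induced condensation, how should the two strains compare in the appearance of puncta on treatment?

Removing glucose and adding 2-deoxyglucose and antimycin A blocks both glycolysis and respiration. As ATP falls, Pma1 stops exporting protons, and in ordinary acidic yeast medium the cytosol acidifies. Ninety minutes is ample for this, and both strains receive the same stimulus. If NM contains everything needed to respond, removing the C-terminal domain should not prevent condensation.

The difference I would consider is expression, because condensation depends on concentration. A centromeric plasmid is held at roughly one to a few copies per cell, and you are using the native promoter, so NM-GFP should be in broadly the same range as the tagged full-length protein. Copy number variation may change the brightness or number of puncta, but is unlikely to decide whether they appear at all. Your untreated controls will also show whether NM-GFP forms foci without stress, which should be rare in prion-free cells at this level.

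The plasmid strain still makes its own untagged Sup35, which could recruit NM-GFP. That leaves your prediction unchanged, although arguing backwards from puncta to strict sufficiency would need a strain whose chromosomal copy lacks NM.

If NM is sufficient, the two strains should look qualitatively alike. Both should show diffuse cytoplasmic fluorescence when untreated and a clear rise in the fraction of cells with puncta after treatment, across all three cultures. The exact percentages need not match, and the plasmid strain will probably vary more from cell to cell.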